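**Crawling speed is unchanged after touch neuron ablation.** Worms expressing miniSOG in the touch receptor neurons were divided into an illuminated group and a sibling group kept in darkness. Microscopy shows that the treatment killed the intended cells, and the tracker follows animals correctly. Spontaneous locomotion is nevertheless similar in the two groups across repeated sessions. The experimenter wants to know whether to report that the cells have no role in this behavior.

**Possible cause:** The control may be defective too. The transgene alone can reduce crawling, and comparing siblings reveals only what light adds. Findings are mixed across laboratories, so verify this locally.

**Action:** Record unilluminated carriers alongside noncarriers of the same background. Use hermaphrodites on food, left undisturbed for 30 minutes, with a mec-4 loss-of-function mutant to prove that slowing is detectable. Compare speeds, because touch responses can look nearly normal. If carriers are slower before any treatment, withhold the conclusion and repeat with an independent or lower-expression line.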